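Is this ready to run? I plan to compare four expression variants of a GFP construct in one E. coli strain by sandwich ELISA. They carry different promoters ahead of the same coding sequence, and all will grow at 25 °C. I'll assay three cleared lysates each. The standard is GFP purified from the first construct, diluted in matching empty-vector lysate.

Most people would ask about lysate interference, but your standards contain the same background.

Four variants on one curve also brings to mind detectors that see some forms of a target better than others. A sandwich ELISA can misread a related protein about fourfold even when each antibody binds both well, possibly because capture affects the detection site. Such proteins need separate calibration.

For that to happen, though, the proteins must differ. Your variation lies in promoters, which aren't translated, so every construct makes the same GFP in the same host, and your standard already matches it. Run the plate as planned, and read all four against the single curve.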